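Dear student,

Would you expect a rinse to change a bacterial count? After brief handling in buffered saline, Pseudomonas can yield far fewer colonies on rich agar with triclosan, a compound it ordinarily withstands. Nobody knows why, as the cells are still viable.

Growth medium can be just as treacherous. Some probiotic E. coli die in blood serum when they come from rich broth, yet thrive in it when they come from minimal medium, again for unknown reasons. Each result depends on an earlier step that seemed mere housekeeping.

That brings me to your plan.

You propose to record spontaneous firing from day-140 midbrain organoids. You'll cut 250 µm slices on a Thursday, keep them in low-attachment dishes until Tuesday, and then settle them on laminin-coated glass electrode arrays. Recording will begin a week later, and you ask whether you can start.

Not quite yet. You too have an interval before the test, and cells needn't recover from one just because it is over. Those five days are your saline, and the array is your agar. Brain organoid slices floated that long can fail to adhere to coated glass, possibly because the exposed face heals. Arrays may behave differently, but I suspect you'd mistake poor contact for silent neurons.

Leave the organoids whole until Tuesday, then cut, allow 1–3 hours of recovery, and plate. Don't let necrosis push you into cutting sooner. The core usually falls out, so place the living ring over the electrodes. Should Thursday be unavoidable, first compare fresh and five-day slices from one batch for attachment.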